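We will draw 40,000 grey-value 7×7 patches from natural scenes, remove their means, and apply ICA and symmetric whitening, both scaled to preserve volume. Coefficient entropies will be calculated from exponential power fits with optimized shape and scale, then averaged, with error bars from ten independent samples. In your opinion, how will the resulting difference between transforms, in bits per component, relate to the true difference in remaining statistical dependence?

The useful identity here is that multi-information equals the sum of the marginal entropies minus the joint entropy. Volume-preserving transforms leave the joint entropy unchanged, so the difference in mean marginal entropy is exactly the difference in dependence per component. Removing each patch's mean leaves 48 dimensions, so both transforms and their determinants must be defined on that same subspace.

If your answer were wrong despite tight error bars, I would look first at the exponential power fits, because all ten samples would share any misfit. A maximum-likelihood fit gives the true entropy plus the Kullback-Leibler divergence from the real marginal to the fitted one. Your difference therefore includes the difference between two such penalties. To mislead, that would have to approach the ICA advantage, which I would roughly expect to be a few hundredths of a bit per component. However, both transforms give unimodal, nearly symmetric, heavy-tailed coefficients, which this family describes well. Each penalty is probably around a hundredth of a bit or less, and they should largely cancel because the shapes are similar. Many saturated or perfectly flat patches could spoil this by creating a spike at zero, but nothing you describe suggests that.

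The other shared bias comes from fitting and evaluating ICA on the same patches. It has 1,128 free rotation parameters, and with 40,000 patches the resulting optimism is roughly a thousandth of a bit per component or less, too little to matter.

I expect your measured difference to be a good estimate of the true difference in remaining dependence, with the right sign and approximately the right size. ICA should come out slightly lower, probably by a few hundredths of a bit per component, with a systematic error of roughly a few thousandths that the error bars won't include. This tells you how much more dependence ICA removes, while the absolute amount remaining stays unknown.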